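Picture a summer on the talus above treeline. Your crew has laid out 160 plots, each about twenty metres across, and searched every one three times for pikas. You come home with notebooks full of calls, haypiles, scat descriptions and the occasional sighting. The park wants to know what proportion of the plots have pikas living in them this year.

Which would you trust more, a call or a pellet? Most people choose the call, yet that animal may be sitting outside your plot. Fresh pellets still stuck together with mucus tell you that a pika was recently right here. Loose pellets that only look fresh might be old. Count all of these as presence and you will tend to fill empty talus with pikas.

So grade the individual find. Confident sightings and mucus-bound scat are unambiguous. Other fresh scat, lone haypiles and calls are ambiguous. Plainly old sign and calls not clearly inside score zero. Notice that scat supplies both grades. Keep it, because it is usually the easiest sign to find.

Now give every sign its own pair of rates. Its chance of being recorded is z·p + (1−z)·f, where z indicates occupancy, p is true detection and f is false detection. For unambiguous finds, set f to zero. They establish which plots are certainly occupied, helping the model learn p and distinguish it from f. Allowing f is what moves the answer, far more than separating signs. Estimate it locally, because rates vary among regions.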